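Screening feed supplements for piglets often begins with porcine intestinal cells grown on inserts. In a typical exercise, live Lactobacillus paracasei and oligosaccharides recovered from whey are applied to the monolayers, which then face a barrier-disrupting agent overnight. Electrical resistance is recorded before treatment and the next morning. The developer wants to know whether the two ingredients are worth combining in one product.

Titrate the inoculum before judging the pair. Lactobacilli multiply overnight, and synergy can peak near 10⁵ cfu/mL yet vanish above the conventional 10⁷. Challenge monolayers given washed bacteria at tenfold steps from 10³ to 10⁸, with and without oligosaccharides, and include oligosaccharides alone. Select and retest the dose where combined protection most exceeds the sum of the individual effects. Acidity is a poor guide, since protective cultures may reach pH 5, and unchallenged resistance can conceal an overdose. The starting figure comes from limited work in human cells, so this system needs its own curve.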